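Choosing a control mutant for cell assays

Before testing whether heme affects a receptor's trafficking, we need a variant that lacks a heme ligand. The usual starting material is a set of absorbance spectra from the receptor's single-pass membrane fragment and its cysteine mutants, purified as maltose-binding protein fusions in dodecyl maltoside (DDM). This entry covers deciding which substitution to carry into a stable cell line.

Compare the fragment in Triton X-100 and DDM before choosing a mutation. Detergent can remove a cysteine ligand without releasing heme, so mutating a real ligand may appear to do nothing.

1. Solubilize half the wild-type membranes in 1% fresh Triton and half in 2% DDM. Sharing a batch excludes expression differences, and fresh Triton limits peroxide damage.
2. Purify in 0.1% Triton or 0.2% DDM, respectively. Blank against each elution buffer to remove its absorbance.
3. Look for paired bands near 370 and 450 nm, which suggest two thiolates. A solitary band at 370–385 nm fits one thiolate or free hemin.
4. If the spectra differ, report both and repurify wild type and mutants together in the detergent retaining the pair. Ligand loss will be visible there.
5. Choose by altered band shape, because ligand mutants may still carry heme. Confirm binding by gel filtration and thiolate ligation by electron paramagnetic resonance.

Support for this detergent effect is limited, so check each receptor. Neither preparation establishes coordination in cells.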